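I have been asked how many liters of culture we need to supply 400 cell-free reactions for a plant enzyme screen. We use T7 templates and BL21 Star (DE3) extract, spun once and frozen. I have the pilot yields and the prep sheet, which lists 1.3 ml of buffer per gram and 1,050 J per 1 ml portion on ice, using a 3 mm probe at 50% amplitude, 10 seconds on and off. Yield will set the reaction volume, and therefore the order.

Scaling from that pilot could inflate the order. Its 1,050 J/ml is about twice the optimum, where this strain's usual rule of skipping the run-off incubation reverses. I should split fresh clarified lysate made at that dose, give half an hour-long incubation at 37°C and a second spin, and freeze the rest directly. I will do likewise at 540 J/ml, where I expect direct freezing to be best overall. Since the amount recovered is uncertain, I will measure soluble enzyme from all four and budget from the best combination.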